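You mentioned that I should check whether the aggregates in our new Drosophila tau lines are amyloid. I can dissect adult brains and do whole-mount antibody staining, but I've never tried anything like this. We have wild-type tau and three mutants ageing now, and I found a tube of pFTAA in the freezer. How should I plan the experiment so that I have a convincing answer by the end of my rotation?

Use pFTAA with a tau antibody in your usual whole mounts, then confirm with an independent method. pFTAA is sensitive, but its signal alone doesn't prove that aggregates are amyloid.

1. Set up controls now, since ageing is the slow step. You need age-matched driver-only flies and a positive control, ideally flies expressing Arctic Aβ42. Start freezing spare heads at −80 °C for biochemistry.

2. Check the tube's concentration and test it on the positive control first. Fix brains in 4% paraformaldehyde for 20 to 30 minutes and do your normal total tau staining with a far-red secondary. Add about 3 µM pFTAA in PBS for 30 to 60 minutes in the dark, wash three times and mount. If only the surface stains, incubate overnight.

3. Image by confocal, exciting at 458 or 488 nm and collecting at roughly 500 to 600 nm. Avoid GFP markers, which overlap. Include brains without dye, because tracheae, fat body and age pigment can look convincingly positive.

4. Compare young and old flies, say 5 and 30 days, or earlier if they die young. Aim for ten brains per group, of one sex, across three independent crosses if time allows. Keep settings fixed and measure pFTAA-positive volume within the tau signal blind, counting each brain once. Check tau levels by western blot, since higher expression can mimic a mutation effect.

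5. Confirm the best line alongside wild-type tau and driver-only flies. Thioflavin S is a quick second stain. For stronger evidence, extract 50 to 100 heads with 1% sarkosyl, spin at 100,000 g for an hour and blot the pellet for tau. Book electron microscopy now, as tau immunogold-labelled filaments in that pellet would be your best evidence.

Allow two weeks for the pilot, three for the comparison and two for confirmation. Fly tau is often toxic without forming much amyloid, so finding none, with a working positive control, is a credible result too. Before calling a line negative, though, check it with thioflavin S or the sarkosyl extraction, since pFTAA may miss some amyloid folds.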